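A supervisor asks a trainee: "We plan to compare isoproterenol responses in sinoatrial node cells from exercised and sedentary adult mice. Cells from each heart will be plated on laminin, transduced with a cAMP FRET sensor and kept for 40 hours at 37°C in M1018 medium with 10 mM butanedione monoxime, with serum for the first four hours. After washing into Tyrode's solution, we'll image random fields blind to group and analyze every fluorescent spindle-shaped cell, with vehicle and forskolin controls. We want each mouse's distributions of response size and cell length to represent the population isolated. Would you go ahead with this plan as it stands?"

Our target is the population isolated from each heart, so we need to compare that with what reaches the analysis. At the microscope, things look sound. Random fields and blinding limit our own selection, vehicle controls reveal drift, and forskolin shows that the sensor can respond. Butanedione monoxime has effects beyond myosin, but its acute actions are largely reversible and we wash both groups into Tyrode's.

Before we choose any field, though, a cell has to attach, survive 40 hours, express the sensor and remain spindle-shaped. Adult mouse myocytes are fragile in culture, and even with contraction suppressed, some die, detach, shorten or round up. Laminin and brief serum exposure help, but nothing stated tells us how many nodal cells keep their form under these conditions. Fresh nodal isolates also contain elongated and spider-shaped cells, which our shape rule may exclude from the outset.

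Would those losses matter? If they were random, we would only lose numbers. But nodal cells vary in size and physiology, and we have no grounds to assume that they tolerate culture equally. Identical handling doesn't ensure that the bias cancels, because exercise may alter both cell size and resilience. A surviving cell may also have shortened, so its length is no longer the length we isolated. Analyzing every eligible cell cannot recover the missing ones, and forskolin only tests those that remain.

There is thus a real risk that our distributions would describe a selected, remodeled subset, and we should not start the full comparison yet. We would first run a small pilot from both groups on gridded dishes, recording length and shape at plating and following the same cells to 40 hours to see which remain, fluoresce and qualify. If retention is high and lengths are stable, we can proceed. If loss is substantial or selective, we need to revise the culture or inclusion rule before claiming to represent the isolate.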